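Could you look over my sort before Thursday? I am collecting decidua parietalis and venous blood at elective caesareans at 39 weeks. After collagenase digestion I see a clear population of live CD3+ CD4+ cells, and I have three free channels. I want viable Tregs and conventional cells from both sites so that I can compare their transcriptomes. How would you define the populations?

Spend those channels on CD25, CD26 and CD127. Blood can be gated on CD25/CD127 as usual, but that would discard the decidual Tregs that carry CD127. From tissue, collect CD25-high CD26-low cells instead. Leave a gap, then collect CD25-low/intermediate cells as conventional. You need no PD-1 exclusion, because PD-1-high FOXP3-negative cells look more like effectors than a separate regulatory subset.

Experience varies between laboratories, so before committing, add FOXP3 and Helios staining to spare aliquots from several donors. Check that CD26 gating recovers more double-positive cells at acceptable purity.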